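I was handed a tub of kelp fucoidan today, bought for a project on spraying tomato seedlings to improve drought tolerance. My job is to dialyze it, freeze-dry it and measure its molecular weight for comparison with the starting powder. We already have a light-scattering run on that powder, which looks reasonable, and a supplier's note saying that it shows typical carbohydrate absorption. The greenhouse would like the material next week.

What tells me there is fucoidan in this tub? So far, only the label does. A powder without any detectable fucoidan can yield a reasonable size, and even mannitol absorbs in the carbohydrate region. I could spend a week dialyzing something that has no polymer to retain. I need evidence of fucose and sulfate first, from the powder as delivered.

I'll start by looking for the infrared sulfate band at 1210–1260 cm⁻¹. Next I'll hydrolyze 10 mg in 2 M trifluoroacetic acid (120 °C, two hours), dry it, redissolve it and filter it. The core facility can run anion-exchange chromatography with pulsed amperometric detection against fucose, glucose, mannitol and uronic acids. I want milligrams per gram, since fucose could dominate the detected sugars yet make up little of the tub.

I'll also request combustion analysis and estimate sulfates per sugar as 2.25 × (%S/%C), treating residues as six-carbon and all sulfur as bound sulfate.

If everything points to a fucose-rich, sulfated material, I'll dialyze. If either ingredient is missing, I'll order a replacement and check that too.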